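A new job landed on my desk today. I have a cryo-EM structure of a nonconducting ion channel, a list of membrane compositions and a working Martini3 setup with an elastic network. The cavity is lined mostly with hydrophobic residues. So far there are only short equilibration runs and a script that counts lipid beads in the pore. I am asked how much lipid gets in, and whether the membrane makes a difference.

Both answers could hinge on water. This lining might dewet in an atomistic model yet stay hydrated in mine. If I simply solvate and compare, I could find sparse lipid and a composition effect that a dry pore wouldn't show.

That means I need two versions of every membrane. One keeps its water. In the other I'll strip the cavity and add a repulsive sphere acting solely on water, with V = ½k(R − r)² inside radius R, where r is the distance from the cavity centre. Short trials will set R and k so nothing else dries. Both versions need the backbone held at roughly 1 kJ/mol/nm², or the protein could drift off the sphere.

I'll budget tens of microseconds per condition over separately built replicas, and extend the script to distinguish water, heads, tails and whole lipids. My report will give one composition comparison for each hydration state.

Only BK supports this approach so far, so I'll seek atomistic hydration data before labelling either version fully closed.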